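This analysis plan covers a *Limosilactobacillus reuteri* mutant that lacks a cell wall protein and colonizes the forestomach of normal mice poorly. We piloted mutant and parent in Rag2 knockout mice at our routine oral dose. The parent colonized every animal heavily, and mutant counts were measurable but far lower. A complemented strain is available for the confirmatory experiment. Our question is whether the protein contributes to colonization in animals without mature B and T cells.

The usual approach is to carry the routine dose into the immunodeficient host, and its flaw is that this dose may let a weak colonizer catch up. The resulting match can be mistaken for evidence of immune evasion, so it calls for testing lower doses. Our pilot, however, already separates the strains in knockouts at the routine dose. The defect is visible, and we will keep that dose without titration.

1. We will randomly assign fresh knockout mice to parent, mutant or complemented strain, about ten per group, using several cages per strain. The sampling day will match the pilot, whose data will be reported separately.

2. The outcome will be log10 colony-forming units per gram of forestomach. We will verify that the parent again colonizes reliably and well above the detection limit.

3. We will estimate the gap as mean log10 parent burden minus mean log10 mutant burden, with a 95% confidence interval that accounts for cage. If mutant counts fall below detection, we will assign them the detection limit and label the gap a lower bound.

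4. We will compare the complemented strain with both others. Restored colonization will support attributing the defect to the deleted gene.

5. As supporting evidence, we will sample normal mice within the first few days, before adaptive responses develop. Later antibody measurements will be interpreted cautiously, because a commensal may colonize without provoking much serum antibody.

A confirmed gap that complementation repairs will show that the protein contributes something independent of adaptive immunity, such as attachment or resistance to innate defenses. It will not exclude an additional role against adaptive responses. We will make no claim about the size of that role, which would require both hosts at the same dose and a test of the strain-by-host interaction.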